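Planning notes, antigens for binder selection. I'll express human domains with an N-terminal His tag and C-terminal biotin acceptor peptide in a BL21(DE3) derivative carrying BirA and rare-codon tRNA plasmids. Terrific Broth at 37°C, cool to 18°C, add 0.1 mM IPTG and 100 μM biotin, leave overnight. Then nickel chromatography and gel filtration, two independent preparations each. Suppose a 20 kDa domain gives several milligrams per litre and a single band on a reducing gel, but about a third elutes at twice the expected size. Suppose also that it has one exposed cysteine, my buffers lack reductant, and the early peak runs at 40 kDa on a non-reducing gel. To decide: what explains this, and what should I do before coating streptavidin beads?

The BL21 cytoplasm keeps cysteines largely reduced, but after lysis, dissolved oxygen and trace metals, including leached nickel, promote oxidation. One exposed cysteine can then join two molecules. A 40 kDa species that survives SDS but becomes 20 kDa on reduction fits this well, whereas an elongated monomer or non-covalent dimer would not.

Adding reductant could affect other components. Biotin is attached through a stable amide and streptavidin has no disulfides, so coating is safe. Structural disulfides are unlikely to be needed by a domain that folded well in the cytoplasm. Disulfide-containing binders could be more vulnerable, but washing the coated beads removes that exposure.

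The early peak is therefore a disulfide-linked dimer. Treat the protein with roughly 1 to 2 mM neutralised TCEP for 30 minutes, repeat gel filtration in HEPES-buffered saline with about 0.5 mM TCEP, and pool the monomer, which also leaves free biotin behind. Confirm the 20 kDa band on a non-reducing gel after quenching a sample with iodoacetamide, then coat promptly and wash out the TCEP before adding disulfide-dependent binders. Including 0.5 mM TCEP from lysis onwards should largely prevent the dimer in future preparations.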